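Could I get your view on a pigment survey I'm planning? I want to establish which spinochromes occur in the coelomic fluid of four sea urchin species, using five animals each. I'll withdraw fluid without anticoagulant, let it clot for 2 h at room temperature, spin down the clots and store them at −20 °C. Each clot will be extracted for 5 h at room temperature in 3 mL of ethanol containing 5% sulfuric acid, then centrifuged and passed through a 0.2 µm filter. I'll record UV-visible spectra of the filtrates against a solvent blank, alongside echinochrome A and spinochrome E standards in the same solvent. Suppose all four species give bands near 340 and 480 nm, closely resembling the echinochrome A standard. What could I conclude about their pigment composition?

Let's start with what absorbs the light. Those bands come from the hydroxylated naphthoquinone core, which spinochromes share. Substituents shift them, but often only modestly compared with their width, and in an unseparated extract we see the sum of everything present.

How much could that hide? We could probably distinguish pure spinochrome E from pure echinochrome A. But if we mix in, say, 10 to 20% of E, we get only a slight change in shape, easily lost against background absorption from the clot. Closer spectral relatives, such as spinochrome D or some dimers, could make up considerably more and go unnoticed. Four quite different mixtures could therefore all resemble our standard.

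We should also ask what reaches the cuvette. The clot should capture most of the pigmented red spherule cells, but we discard anything released into the fluid, and five hours in sulfuric acid could hydrolyse conjugates. That is probably secondary for detecting the pigment class, but it matters for a full inventory.

So we could conclude that clots from all four species yield polyhydroxynaphthoquinone pigments with echinochrome-like spectra. We couldn't conclude that echinochrome A is the only or even the main pigment, or that the species share a composition. To establish which spinochromes occur, we should run each animal's extract by reversed-phase HPLC with diode-array and mass detection, after removing the sulfuric acid, and match retention times and masses to standards. We should also check the supernatant and a quick, mild extract of fresh cells.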